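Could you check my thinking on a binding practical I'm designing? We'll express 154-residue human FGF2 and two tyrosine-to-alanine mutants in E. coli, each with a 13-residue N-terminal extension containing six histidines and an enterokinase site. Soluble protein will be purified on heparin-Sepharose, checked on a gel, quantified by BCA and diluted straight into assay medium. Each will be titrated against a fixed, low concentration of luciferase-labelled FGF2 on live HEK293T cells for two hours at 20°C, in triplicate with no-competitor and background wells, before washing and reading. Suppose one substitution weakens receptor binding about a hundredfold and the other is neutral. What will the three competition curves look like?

My first thought is whether the uncleaved tag could impair binding. FGF2's N-terminus is flexible and lies outside the folded core, so a short extension should be tolerated. All three competitors share it, so any modest effect should cancel, and heparin binding gives some reassurance about folding.

What might not cancel is salt. The proteins elute in roughly 1.5 to 2 M NaCl, and the weak mutant needs the highest doses. However, a 1 mg/ml stock is about 55 μM, so a 100 nM dose adds only around 4 mM salt. I would match the buffer only for micromolar doses or dilute stocks.

Cell-surface heparan sulfate matters more, because a receptor-defective mutant can still displace tracer from it. These sites are more numerous than receptors but much weaker, so tracer in the low picomolar range favours receptor complexes. They could well compress the shift or flatten the curve, but erasing a hundredfold difference would require them to supply nearly all the signal. A brief neutral 2 M NaCl wash in your trial run would show their share, and I would keep it if that share is large.

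I expect three descending curves on a logarithmic axis. Wild type and the neutral mutant should nearly overlap, with midpoints roughly in the subnanomolar to low nanomolar range. The weakened mutant should lie clearly to the right, by roughly one to two log units, and may not reach background. I would titrate from about 1 pM to 1 μM and treat the IC50 ratio as apparent relative potency.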